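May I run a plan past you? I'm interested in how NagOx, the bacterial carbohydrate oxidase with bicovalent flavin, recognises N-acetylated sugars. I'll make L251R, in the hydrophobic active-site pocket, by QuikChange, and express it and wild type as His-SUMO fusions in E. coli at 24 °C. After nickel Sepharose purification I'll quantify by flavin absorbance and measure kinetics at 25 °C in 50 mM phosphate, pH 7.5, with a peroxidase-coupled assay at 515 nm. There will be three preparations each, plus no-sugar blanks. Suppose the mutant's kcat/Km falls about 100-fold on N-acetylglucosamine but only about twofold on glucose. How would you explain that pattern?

I'd read that as Leu251 helping to accommodate the N-acetyl group, with arginine selectively spoiling the fit. Glucose has only a hydroxyl at C2, whereas N-acetylglucosamine carries a larger acetamido group whose methyl could pack against a hydrophobic pocket. A longer, charged side chain could crowd that space and remove favourable contacts while leaving glucose largely alone.

Might a buried arginine simply wreck the protein? If so, I'd expect both sugars to suffer, and an inactive fraction would lower both apparent efficiencies by the same factor. Yet glucose falls only twofold, so the fold and catalytic machinery must be largely working. Even assigning that whole twofold loss to general damage leaves a 50-fold change in preference, measured on the same preparations.

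That corresponds to roughly 2.3 kcal/mol of lost transition-state preference for the acetylated sugar at 25 °C. Because kcat/Km combines binding and chemistry, I wouldn't call it purely an affinity change. I'd describe position 251 as a determinant of N-acetyl recognition, most likely through the pocket's shape and hydrophobicity.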